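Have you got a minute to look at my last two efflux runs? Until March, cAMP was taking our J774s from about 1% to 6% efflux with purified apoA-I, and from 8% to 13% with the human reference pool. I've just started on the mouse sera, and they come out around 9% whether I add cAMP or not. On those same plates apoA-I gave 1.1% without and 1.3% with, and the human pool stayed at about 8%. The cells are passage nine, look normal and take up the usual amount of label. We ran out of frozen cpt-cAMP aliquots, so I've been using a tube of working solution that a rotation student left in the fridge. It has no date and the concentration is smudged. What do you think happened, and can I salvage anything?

The fridge cpt-cAMP is almost certainly the problem, either degraded or more dilute than you assumed. ApoA-I and the human pool both lost their induction while their basal efflux held steady, so ABCA1 wasn't switched on and you can't blame the mouse sera.

In order of likelihood, I'd consider these:

1. The tube is inactive or too weak. Make fresh stock from powder, for example 30 mM of the sodium salt in water, and freeze dated single-use aliquots at -20°C. Use it at your previous dose, typically 0.3 mM for 16 to 18 hours.

2. The induction step changed when you switched tubes. Check whether you diluted a working solution as though it were concentrated stock, or shortened the incubation.

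3. The cells have stopped responding. That's unlikely at passage nine, but if fresh reagent fails, thaw an earlier vial and test for mycoplasma.

One small plate should settle it before you use any more mouse serum. Compare no cAMP, the old tube and fresh cAMP in triplicate, each with no acceptor, apoA-I and the human pool. If fresh reagent restores roughly 6% and 13%, you have your answer and can bin the tube. Thawing a backup vial now will save you a week if it doesn't.

You can keep the wells without cAMP as basal efflux, since the controls match your earlier values. The treated wells can't give you stimulated total or ABCA1-dependent efflux, and no correction will recover those. Record them as failed induction, and rerun both conditions together so that you aren't subtracting across days. If serum is short, duplicates will do for total efflux, but the ABCA1 difference needs at least triplicates. Keep thaw counts matched between groups.

On the rerun, mouse serum may rise by only about one percentage point, or barely at all, even with good cAMP, because its mature HDL takes up cholesterol mostly by ABCA1-independent routes. Judge each plate by apoA-I instead, and require at least threefold induction before accepting it.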